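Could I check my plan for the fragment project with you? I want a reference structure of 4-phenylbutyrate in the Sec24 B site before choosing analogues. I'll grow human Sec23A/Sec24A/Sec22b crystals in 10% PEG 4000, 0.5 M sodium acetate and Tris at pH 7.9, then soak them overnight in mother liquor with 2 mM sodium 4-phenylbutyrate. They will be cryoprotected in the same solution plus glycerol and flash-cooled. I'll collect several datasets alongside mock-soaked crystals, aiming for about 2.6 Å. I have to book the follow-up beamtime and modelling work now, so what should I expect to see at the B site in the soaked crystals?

The natural expectation is a bound fragment. The B site recognises cargo export signals, including hydrophobic C termini. Phenylbutyrate resembles one, with a carboxylate for the basic residues and a ring for the neighbouring pocket. An overnight soak should give it ample time to diffuse in.

So how could it fail to appear? Could crystal packing block the site? That is possible, but nothing you describe points to it. Is 2.6 Å too coarse? It should show a well occupied phenyl ring. Could the ligand wash out during cryoprotection? Not if that solution retains it, as I understand you intend.

What else could occupy a carboxylate pocket? Your mother liquor contains 0.5 M acetate. That is the same anchoring group, at a 250-fold excess over the fragment. It stays there through soaking and cooling. The high ionic strength should also weaken the attraction to the site's arginines.

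Could the phenyl ring overcome this? It should make phenylbutyrate bind better than acetate. But I would expect such a small fragment to have roughly millimolar affinity, so 2 mM is already marginal. As an illustration, a 1 mM dissociation constant gives about two thirds occupancy without competition. If acetate binds at 50 mM, that falls to about 15%. Those constants are my assumptions, but they show that even feeble acetate binding matters. Extra datasets would not raise the occupancy.

I therefore expect a small, acetate-like density at the B site in both soaked and mock crystals, with little or no convincing phenyl ring. I think that is more likely than a usable complex, and it would not show that the fragment cannot bind. I would make two changes. Transfer the crystals stepwise into an acetate-free stabiliser, trying sodium chloride as the replacement, and treat the mocks likewise. Then soak and cryoprotect with a ligand series reaching tens of millimolar. Book beamtime for that trial, and keep the analogue modelling provisional until the ring is visible.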